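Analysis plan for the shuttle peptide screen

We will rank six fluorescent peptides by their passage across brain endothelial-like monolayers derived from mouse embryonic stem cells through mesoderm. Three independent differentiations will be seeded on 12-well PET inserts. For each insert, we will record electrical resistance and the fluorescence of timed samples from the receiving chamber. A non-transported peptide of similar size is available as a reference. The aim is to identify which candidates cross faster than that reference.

Timing. Transport will be provisionally booked for day 7 after seeding, with the final date set by each batch's resistance plateau within days 5–10. We will not adopt the 48-hour human iPSC convention, because these mouse cells take about a week to seal and early leakage would mask peptide differences.

Culture. Inserts will receive collagen IV (80 µg/mL) and fibronectin (20 µg/mL), which support roughly twice the resistance of laminin-511. Medium containing 10 µM retinoic acid will be renewed every day.

Eligibility. Daily resistance readings will be blank-subtracted and multiplied by membrane area. No batch will be rejected for low values on days 2–3. Inserts must reach 300 Ω·cm² at dosing. Since that cutoff comes from antibody work, we will check that reference peptide flux is low and steady above it.

Endpoint. We will calculate Papp as accumulation rate divided by the product of area and donor concentration, then apply 1/Pe = 1/Papp − 1/Pblank using cell-free inserts. Each Pe will be expressed relative to the reference within its differentiation. Rankings will need confirmation in vivo.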